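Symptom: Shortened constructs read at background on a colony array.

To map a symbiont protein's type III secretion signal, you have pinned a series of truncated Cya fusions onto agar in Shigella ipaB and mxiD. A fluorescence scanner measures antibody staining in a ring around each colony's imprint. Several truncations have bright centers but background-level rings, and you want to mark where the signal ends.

Action: Postpone drawing the boundary, because colonies can secrete without producing a measurable ring. Retest every ringless truncation in exponential broth cultures of both strains. Immunoblot cells and roughly 25-fold concentrated medium for Cya, verifying that cAMP receptor protein stays inside and ipaB exports IpaD.

Divide each unsaturated band by the culture volume it represents, then calculate medium/(medium + cells). Accept a truncation as secreted when a clear proportion leaves ipaB only, using known positive and negative fusions for scale. A faint band from an extremely abundant construct does not qualify.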